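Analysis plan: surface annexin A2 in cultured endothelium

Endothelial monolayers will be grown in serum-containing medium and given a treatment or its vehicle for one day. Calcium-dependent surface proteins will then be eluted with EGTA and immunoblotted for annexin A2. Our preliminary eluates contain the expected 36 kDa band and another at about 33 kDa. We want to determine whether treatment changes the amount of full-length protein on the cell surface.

Cultures will receive both 30 µM fresh chymostatin and 0.66 µM α2-antiplasmin throughout incubation. The 33 kDa form can arise mainly from chymotrypsin-like activity, probably from serum, while plasmin produces a fragment of almost identical size. Blocking either protease leaves cleavage by the other, so the 36 kDa band would underestimate surface protein. Because the evidence is qualitative and from one cell line, we will include uninhibited and single-inhibitor wells. We will compare treatments only once a C-terminal antibody shows very faint signal, at most, below 36 kDa with both inhibitors.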